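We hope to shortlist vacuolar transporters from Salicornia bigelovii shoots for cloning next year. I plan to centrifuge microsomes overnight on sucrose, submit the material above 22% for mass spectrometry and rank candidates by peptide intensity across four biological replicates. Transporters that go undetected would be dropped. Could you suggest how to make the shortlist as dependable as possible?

Sampling above 22% sucrose risks dropping real candidates, because tonoplast from these shoots bands deeper overnight, at an estimated 1.12 g/mL (26–31% sucrose). Replication cannot restore discarded membrane.

Run each replicate on a continuous 20–45% sucrose gradient (100,000 × g, 14 hours, 4°C). Blot equal volumes of twelve 2 mL fractions for V-ATPase, adding plasma membrane H⁺-ATPase and PsbA to reveal overlapping membranes. Pool the peak fractions that carry most of the V-ATPase, submit those for mass spectrometry and build your shortlist from them.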